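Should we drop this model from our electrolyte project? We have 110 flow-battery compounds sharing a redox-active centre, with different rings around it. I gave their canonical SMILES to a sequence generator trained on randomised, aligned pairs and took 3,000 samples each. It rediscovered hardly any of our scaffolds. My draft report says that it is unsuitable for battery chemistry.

That verdict could blame the chemistry for an effect of atom order. Generators trained this way seem to copy a string's beginning and modify its end, and canonical SMILES may put your redox centre late. Make it come first. Produce many randomly ordered SMILES per compound, identify the centre's atoms by substructure search, and keep one that writes them before the surrounding rings, or as early as possible. Evidence for this is still slight, so rerun a few compounds at the same budget and see whether centre retention and scaffold recovery increase.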